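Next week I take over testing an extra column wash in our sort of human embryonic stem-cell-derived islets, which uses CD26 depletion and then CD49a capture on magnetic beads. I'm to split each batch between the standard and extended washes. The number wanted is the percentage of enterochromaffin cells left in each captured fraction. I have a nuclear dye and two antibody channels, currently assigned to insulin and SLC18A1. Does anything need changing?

This sort makes me think of δ cells, which can end up beside the β cells as about a sixth of the catch. That causes trouble when the fraction is lysed and its RNA or protein is put down to β cells. Since the carryover varies by lab, I would check our cells for insulin and somatostatin before any experiment like that.

Here, though, I'm being asked how many enterochromaffin cells remain. I'll identify them one at a time by SLC18A1, and nothing is being pooled or attributed to β cells. Any δ cell will count as a nucleus that isn't enterochromaffin, which is exactly where it belongs in this percentage. Somatostatin doesn't mark enterochromaffin cells, so swapping it in for SLC18A1 would cost me the measurement itself.

The existing pair is therefore the right one. I'll stain both wash conditions for insulin and SLC18A1, set background from a secondary-only slide, and divide SLC18A1-positive, insulin-negative cells by total nuclei. Then I'll compare the washes within each batch.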